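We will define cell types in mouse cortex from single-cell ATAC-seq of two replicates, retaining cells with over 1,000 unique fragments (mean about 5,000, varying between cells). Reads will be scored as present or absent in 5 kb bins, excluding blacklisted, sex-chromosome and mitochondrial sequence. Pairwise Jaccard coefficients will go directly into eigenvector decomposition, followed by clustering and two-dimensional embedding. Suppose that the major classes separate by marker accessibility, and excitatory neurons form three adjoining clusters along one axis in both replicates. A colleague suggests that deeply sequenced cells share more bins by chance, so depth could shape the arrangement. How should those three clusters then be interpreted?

At about 5,000 fragments, each cell samples only a small part of its accessible genome, so most zeros mean that a bin was missed. As coverage rises, the overlap between two cells grows faster than their union, and their Jaccard coefficient rises even if they are biologically identical. With cells ranging from 1,000 fragments to several times the mean, this effect is large, and nothing in our pipeline removes it. A leading eigenvector is therefore likely to follow depth.

Major classes differ enough to separate anyway, but within one class a depth gradient can be cut into adjoining clusters along one axis. Replication does not help, because both replicates contain a spread of depths. Cortical layers could also produce this arrangement, so the shape alone cannot decide.

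We will first plot fragment counts by cluster and against each leading eigenvector. We will then divide each Jaccard coefficient by the value predicted from the two cells' coverage and recluster, checking the result by downsampling to a common depth. Real subtypes should persist and each gain accessibility at distinct markers, such as Cux2, Rorb or Foxp2. Depth groups should order by fragment count and merge after correction.

The colleague's concern is sound. The three clusters may well be low, medium and high coverage slices, and we will label them only as excitatory neurons unless they pass these checks.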